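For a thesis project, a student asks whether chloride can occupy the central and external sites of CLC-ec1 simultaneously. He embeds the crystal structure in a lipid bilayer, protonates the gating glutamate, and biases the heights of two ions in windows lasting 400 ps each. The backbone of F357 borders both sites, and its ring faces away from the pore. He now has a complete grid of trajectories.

**Why might this grid miss a stable pair?** The χ1 torsion of F357 couples to its chloride-binding amide. It turns too seldom to equilibrate in 400 ps, so arbitrary rotamer mixtures can wash out the doubly occupied basin.

**What should he run instead?** He needs two independently analyzed grids, with χ1 restrained near −160° throughout one and near −70° throughout the other.

**How does he learn which rotamer applies when?** He computes free energy along χ1 with neither site, each site alone, and both sites filled. An occupancy that a rotamer stabilizes should favor that rotamer in return.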